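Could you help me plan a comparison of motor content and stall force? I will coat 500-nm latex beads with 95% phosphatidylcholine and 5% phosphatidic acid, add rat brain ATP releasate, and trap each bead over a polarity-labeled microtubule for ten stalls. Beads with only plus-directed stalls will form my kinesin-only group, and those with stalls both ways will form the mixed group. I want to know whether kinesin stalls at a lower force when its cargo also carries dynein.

Change how you form the groups first. These beads usually pull one way throughout a placement, yet many pull the opposite way when released and returned. Ten plus-directed stalls would put many dynein carriers in your kinesin-only group and blur the comparison.

Wash the beads, since soluble motors might otherwise change their load between recordings. Record your stalls, lift the bead clear of the microtubule and coverslip, and switch the trap off briefly. Recapture the same bead, return it to the same microtubule after a few seconds, and record again. Expect about half to show the opposite activity on this first retest.

Any bead that pulls both ways belongs in the mixed group. Give the others several more placements, because one failure to reverse does not exclude dynein. Count placements as your trials, without converting them to an exact probability of absence, as their independence is untested.

Then compare plus-directed stall forces between demonstrably mixed beads and beads that stayed plus-directed throughout. Label the latter "no dynein activity detected" and report their placement counts.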